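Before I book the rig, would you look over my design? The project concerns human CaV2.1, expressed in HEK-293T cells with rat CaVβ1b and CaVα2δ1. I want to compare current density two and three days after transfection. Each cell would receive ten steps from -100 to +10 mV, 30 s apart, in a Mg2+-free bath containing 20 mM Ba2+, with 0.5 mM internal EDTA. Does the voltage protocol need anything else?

Your ordinary steps are fine. A design like this does run into trouble with Trichoplax CaV2, whose Ba2+ currents in HEK-293T cells weaken from one pulse to the next despite long rests. That channel needs a 50 ms prepulse to -200 mV before each test, and any channel compared with it should be treated identically.

Your only channel, however, is human CaV2.1. The prepulse makes no apparent difference to its current at +10 mV, and you have no Trichoplax recordings to match. Adding it would put your seals at risk for no benefit.

I would proceed in this order.

1. Prepare cells for both time points with the same DNA amounts and plating conditions, and use the same recording solutions on both days.
2. Establish the whole-cell configuration, hold at -100 mV, and give each cell the same settling time.
3. Note the membrane capacitance and compensate series resistance as you normally do. Larger currents produce larger voltage errors, which matters if expression differs between the days.
4. Deliver the ten depolarizations directly from the holding potential, at the 30 s spacing you propose.
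5. Subtract leak consistently and measure the peak inward current on each sweep. A current that relaxes during a depolarization is showing normal behavior, which is distinct from peaks getting smaller across sweeps.
6. Apply your routine checks of seal, access and stability, and then average the peaks within each cell.
7. Divide that average by capacitance to obtain pA/pF. Compare the two days using one value per cell, since ten sweeps from one cell are not independent observations.

Go ahead and book the rig, and run the voltage protocol as you have written it.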